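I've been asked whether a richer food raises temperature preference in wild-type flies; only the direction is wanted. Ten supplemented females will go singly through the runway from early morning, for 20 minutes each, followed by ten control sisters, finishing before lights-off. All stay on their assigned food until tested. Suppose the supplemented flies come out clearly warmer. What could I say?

These are slow measurements in series, so anything that drifts with the clock could pass for a treatment effect. Fly preference does drift, upward through the day. That's normally the reason to read lone flies once at three minutes, which gives much the same value as 10–20 and keeps the session short.

To fool me, though, the drift would have to favour the supplemented flies. My controls go last, so it warms their readings and narrows the gap. It can't create the result I'm supposing, and nobody needs the gap's size. I'll run the 20-minute trials as planned and, given that outcome, report that the food raises preference.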